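An electrophysiologist would naturally expect an ion channel to obey the same controls however much of it a cell makes. Yet magnesium-ATP reportedly spares overexpressed TRPM6/TRPM7 channels while partly suppressing native ones in mouse trophoblast stem cells. Nobody has settled why, but forecasts based on overexpression promise too much current.

An organoid researcher might similarly expect an enzyme producing the messenger cAMP to be a harmless control when placed outside cilia. Driven for long periods, it changes neural cell fate much as the ciliary version does, possibly by flooding both compartments. In both fields, expectations transfer poorly between modest and abundant supply.

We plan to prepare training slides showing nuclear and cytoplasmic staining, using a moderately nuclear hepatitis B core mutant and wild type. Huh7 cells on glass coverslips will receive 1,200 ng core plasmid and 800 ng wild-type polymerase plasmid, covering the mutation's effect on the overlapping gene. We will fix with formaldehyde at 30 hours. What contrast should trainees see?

This forecast also carries a familiar behaviour into cells given a great deal of one protein, where the usual distinctions may weaken. Polymerase stands where the extra channels or cAMP did, and the mutant's nuclear preference is the distinction at stake. The analogies cannot give the direction, but polymerase is known to favour cytoplasmic retention of core. Expect weaker nuclear accumulation, by an uncertain amount. Wild type may meanwhile be substantially nuclear so early, leaving two confusingly similar slides. Cutting all the DNA could make wild type more nuclear still, so adjust the ratio.

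1. Keep polymerase plasmid under one-fifth of the core plasmid's mass, beginning at 250 ng with 1,750 ng.
2. Compare 0, 60 and 125 ng at constant core, filling with empty vector.
3. Survey wild type across several doses and times to learn its baseline.
4. Make the slides where the pair separates clearly, with dose, fixation time and antibody matched and similar expression confirmed by Western blot.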